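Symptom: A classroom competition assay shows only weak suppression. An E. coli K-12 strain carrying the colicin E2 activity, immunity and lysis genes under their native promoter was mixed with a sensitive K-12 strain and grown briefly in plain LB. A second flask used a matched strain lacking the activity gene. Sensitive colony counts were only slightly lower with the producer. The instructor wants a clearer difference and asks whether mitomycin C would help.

Remedy: Induce with mitomycin C as usual, treating both flasks alike at a dose that the sensitive strain tolerates. Induction can fail when a bacteriocin has no ready exit, as with syringacin M, where mixed cultures need drying and regrowth to show suppression. This operon includes a lysis gene, so the SOS response drives both synthesis and release, and drying is unnecessary. Incubate for a few hours, plate selectively and calculate log10(sensitive CFU with control strain / sensitive CFU with producer). Read a reproducibly positive value as suppression by the colicin.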